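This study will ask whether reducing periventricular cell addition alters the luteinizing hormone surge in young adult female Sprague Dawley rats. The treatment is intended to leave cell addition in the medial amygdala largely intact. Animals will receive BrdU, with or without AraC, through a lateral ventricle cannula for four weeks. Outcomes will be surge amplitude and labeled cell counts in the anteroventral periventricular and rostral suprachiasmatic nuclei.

AraC infused into the rat lateral ventricle lowers new-cell counts near the ventricles while leaving those in the medial amygdala about unchanged. This undermines experiments that aim to remove the amygdala's new cells, particularly as ventricular BrdU labels lateral regions poorly. Our aim is to spare that nucleus, and both counted nuclei are periventricular, so the route fits the design.

Pumps will deliver 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, in artificial cerebrospinal fluid at 0.11 µL/h for 28 days. With the rat as the unit of analysis, we will calculate knockdown in each nucleus as 1 − (mean AraC count ÷ mean vehicle count). We anticipate a reduction of roughly four-fifths in these adults. Surge amplitude will be compared between groups and reported as a difference with its confidence interval.

We will describe the amygdala as largely spared, since a modest effect there remains possible. Because several periventricular nuclei are affected together, no hormonal change will be assigned to one alone. We will proceed with ventricular co-infusion as planned.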